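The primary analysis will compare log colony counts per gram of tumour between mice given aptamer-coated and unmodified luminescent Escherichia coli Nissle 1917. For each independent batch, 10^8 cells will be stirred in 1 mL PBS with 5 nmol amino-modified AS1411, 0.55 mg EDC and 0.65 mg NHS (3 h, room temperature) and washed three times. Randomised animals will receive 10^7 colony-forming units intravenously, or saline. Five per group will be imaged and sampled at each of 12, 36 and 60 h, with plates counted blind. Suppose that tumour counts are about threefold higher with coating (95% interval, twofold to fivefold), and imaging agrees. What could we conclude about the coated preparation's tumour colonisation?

Picture one of your bacteria entering the coupling mixture. It meets about 3 mM EDC, 6 mM NHS and 5 µM aptamer. Over the first minutes some surface carboxyl groups become activated, and over three hours most hydrolyse back while some capture DNA or neighbouring amines. The cell idles without food, which E. coli tolerates well, and three washes remove the reagents.

Could its envelope be injured enough to distort the comparison? Some injury is possible, but this is fairly mild chemistry, and your dose is defined in colony-forming units, so cells that die during coating do not count towards it. Lingering damage would make the cell more vulnerable to complement and phagocytes in its first minutes in blood, tending to reduce your effect. To create a threefold advantage through underdosed controls, about two thirds of the coated cells would have to escape the inoculum count yet recover fully in the mouse, which is unlikely.

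Once lodged in the tumour, the cell divides and dilutes its coat, so its descendants at 60 h are probably almost bare. That does not undermine the measurement, because the coat was present during circulation and arrival, and the descendants should plate and glow like the controls.

You can conclude that the coated preparation gives about threefold more viable bacteria per gram of tumour, plausibly twofold to fivefold, over the sampled period in this model, with imaging in support. Attributing that gain specifically to AS1411 binding nucleolin would take a control-sequence coating, but your conclusion about the preparation stands.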